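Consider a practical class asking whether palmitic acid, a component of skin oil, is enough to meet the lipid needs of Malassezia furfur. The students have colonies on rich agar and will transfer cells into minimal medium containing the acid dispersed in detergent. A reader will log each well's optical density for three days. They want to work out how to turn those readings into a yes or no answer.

Start with what scatters light:

OD = medium and supplement background + inoculum + new cells.

Subtracting a matching cell-free blank, and then the corrected starting value, estimates new growth, G. Check this microscopically, since palmitic acid can aggregate. As rough bookkeeping:

G = C + D + kF.

Here C is growth on carried-over lipid, D is growth on detergent, F is growth the acid could support, and k expresses whether the carrier permits it. Isolating F takes three conditions.

Most importantly, k must not be zero. With Brij-58 it effectively is zero for starved M. furfur, although that detergent serves Saccharomyces synthase mutants. A flat curve then says nothing about F. Whether inhibition or failed delivery is responsible is unknown. Supply 1 mM acid in 1% Tergitol NP-40, which permits efficient growth.

Next, D must vanish. Tergitol alone supports no growth, whereas Tweens supply mixed fatty acids.

Finally, C must vanish, or even Brij cultures might grow slightly. Collect cells in water and shake them for three days at 33°C in minimal medium without lipid or detergent.

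G now reflects the added acid. These conditions rest on one M. furfur strain, so verify them by running both carriers with and without palmitic acid.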